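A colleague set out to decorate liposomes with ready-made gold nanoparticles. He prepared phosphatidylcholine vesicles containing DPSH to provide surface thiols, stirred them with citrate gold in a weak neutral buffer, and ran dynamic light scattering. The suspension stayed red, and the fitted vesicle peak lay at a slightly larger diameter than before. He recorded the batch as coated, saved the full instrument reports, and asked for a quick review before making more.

Calling this batch coated mistakes a fitted peak shift for binding. That peak can move upward by about a gold diameter while the particles remain free, and free gold is red too. He should reopen the reports. A lower Z-average, higher polydispersity and a separate small peak would indicate an unbound mixture.

That outcome is likely here. DPSH supplies a negative phosphate along with its thiol, and in weak buffer the membrane turns citrate gold away before bonding can begin.

The essential correction is to start with positive vesicles. He should extrude a 65:25:10 mixture by mass of DOPC, DOTAP and DPSH, verify that its zeta potential is above zero, and stir it into the gold for two hours. If the lipids cannot change, he can titrate the vesicles alone with HCl until positive, add them gradually to the gold, stir equally long, and dialyze overnight against cold Tris.

A convincing repeat would show one narrow population whose Z-average has grown by roughly two gold diameters. Even that would leave complete coverage and covalent bonding unproven.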